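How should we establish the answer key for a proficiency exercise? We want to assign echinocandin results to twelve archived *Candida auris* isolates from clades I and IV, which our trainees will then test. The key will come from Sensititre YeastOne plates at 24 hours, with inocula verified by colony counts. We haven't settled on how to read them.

**Best answer:** A heavy inoculum is the familiar source of high MICs, but your counts will catch that.

Consider instead that the plate's most visible signal is one step removed from growth. A drug can restrain division without shutting down metabolism, so a test for active cells may stay positive where the drug is working. For *C. auris*, this matters in the caspofungin row, which wild types can turn pink from end to end. A key based on color alone could list one as resistant and penalize a trainee who recognized the inhibition.

Write a conditional rule. If caspofungin wells change color, use the first purple or blue one and disregard pink wells above it. If all are pink, use a magnifying mirror to find the lowest concentration with about 50% less growth than the drug-free control. Mark that endpoint as off-label and confirm it by reference microdilution. Score micafungin and anidulafungin by color, and sequence *FKS1* before finalizing any isolate with either MIC above 0.25 mg/L.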